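A brain imager would naturally assume that a violet reference wavelength corrects for blood. Yet running can make a mouse's cortex brighten independently of calcium, possibly as vessels constrict, and this can survive correction. Blood affects the two wavelengths differently. Matched mice carrying a calcium-insensitive fluorescent protein expose the residue.

The general point is that a reference removes only the interference that it shares with the measurement.

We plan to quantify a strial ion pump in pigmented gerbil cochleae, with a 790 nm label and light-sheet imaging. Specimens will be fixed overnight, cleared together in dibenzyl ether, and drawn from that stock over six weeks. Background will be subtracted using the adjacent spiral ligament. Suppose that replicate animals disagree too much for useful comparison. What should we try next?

This design also lets one measurement stand in for another's background. The ligament corresponds to the violet reference, and any glow arising only in the stria will escape subtraction. If it builds during storage, late specimens will read high, and solvent age will be mistaken for variation between animals.

There is a particular reason to suspect this. Mouse striae develop nonspecific fluorescence after one to two weeks in dibenzyl ether, at 647 and above all 790 nm. It can exceed the label even while the dye remains intact. Its origin is unknown, and gerbils need their own check.

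Before adding animals, plot strial intensity against days in solvent, and follow specimens without primary antibody over the same period. A rise in those controls would identify the artefact. Then clear fresh cochleae session by session, without rocking, and image within a week, or sooner if the controls require it.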